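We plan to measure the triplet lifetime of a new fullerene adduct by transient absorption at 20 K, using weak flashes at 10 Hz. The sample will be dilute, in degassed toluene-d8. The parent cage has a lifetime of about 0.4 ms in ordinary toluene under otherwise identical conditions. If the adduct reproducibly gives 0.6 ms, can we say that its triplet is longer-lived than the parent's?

Your comparison changes the solvent's isotopes along with the molecule, which can matter because losses to the surroundings add to a molecule's own decay. Deuterating toluene can remove roughly 1 s⁻¹, probably by making its vibrations poorer energy acceptors. For a fullerene triplet lasting a couple of hundred milliseconds, that can mean a lifetime about a third longer.

The effect is only appreciable when total decay is slow, though. Your parent decays at 2,500 s⁻¹ and the adduct would decay at about 1,670 s⁻¹. The gap is hundreds of times larger than that solvent term.

So yes, draw the ordinary conclusion. Keep the 10 Hz rate, which allows ample recovery, and report the 50% increase with its uncertainty and the sample conditions.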